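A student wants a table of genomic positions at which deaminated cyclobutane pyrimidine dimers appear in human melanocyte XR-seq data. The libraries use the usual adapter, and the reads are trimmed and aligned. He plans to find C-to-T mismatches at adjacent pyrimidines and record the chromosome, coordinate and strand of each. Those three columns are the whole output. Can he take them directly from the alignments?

These mismatches arise when a cytosine within a dimer deaminates to uracil. Repair excises the damaged fragment, and copying during library preparation puts thymine in the uracil's place. The aligned read then shows T where the reference, on that strand, has C.

The read's 3′ end has a separate history. In human dimer libraries with the usual adapter, short reads are followed in the genome by the adapter's first three bases far more often than expected, likely because mispriming and trimming remove part of the insert. Anyone studying 3′ incision positions or motifs should therefore discard reads with that flanking triplet first.

Does the same loss alter a mismatch's coordinate? Take an ungapped plus-strand read whose 5′ base maps to position p. A mismatch k bases farther along lies at p + k. If the read has length L, its last base lies at p + L − 1, and the distance from mismatch to end is L − 1 − k. Truncation reduces L while leaving p and k alone. The distance shrinks, but the coordinate of a retained mismatch stays fixed. On the minus strand the coordinate is p − k, which is equally independent of L.

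The student's table holds only coordinates, with no distances to read ends, so he can follow his ordinary procedure.

1. Apply the usual alignment and base-quality checks.
2. Identify C-to-T changes on each read's own strand, remembering that minus-strand events appear as G-to-A in reference orientation.
3. Keep those where the reference cytosine has a neighboring pyrimidine on that strand.
4. Convert each mismatch to its genomic coordinate through the alignment.
5. Merge repeated entries and write out chromosome, coordinate and strand.

Removing reads for their downstream bases would throw away usable mismatches without correcting any position. He should compile the table from the alignments as planned.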